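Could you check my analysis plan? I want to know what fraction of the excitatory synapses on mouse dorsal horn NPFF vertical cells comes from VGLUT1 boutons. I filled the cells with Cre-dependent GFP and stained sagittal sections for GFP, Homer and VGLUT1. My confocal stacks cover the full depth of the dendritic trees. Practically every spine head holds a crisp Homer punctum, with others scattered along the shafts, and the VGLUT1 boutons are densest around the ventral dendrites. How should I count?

Count the Homer puncta in the stacks you have. Homer undercounts when a cell type's own synapses stain faintly, as on dorsal horn GRPR neurons, where many spines look empty and Cre-dependent viral PSD95-tagRFP is needed alongside the fill. Your NPFF spines consistently contain clear puncta, so the antibody is a reasonable marker.

1. Hide the VGLUT1 channel so that nearby boutons cannot influence your choices.
2. Mark Homer puncta inside GFP-filled spines and shafts, checking adjacent optical sections to exclude those belonging to other cells.
3. Where dendrites overlap densely, choose one punctum per 3 µm grid square by a fixed rule. Collect at least 100 per region, across several regions and sections per mouse.
4. Reveal VGLUT1 and divide the number of apposed puncta by the number sampled.

Sample throughout the dendritic field, because counting only the ventral dendrites would exaggerate this input. If you do restrict sampling to that zone, report a zone-specific fraction or multiply it by the share of the cells' puncta lying there.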